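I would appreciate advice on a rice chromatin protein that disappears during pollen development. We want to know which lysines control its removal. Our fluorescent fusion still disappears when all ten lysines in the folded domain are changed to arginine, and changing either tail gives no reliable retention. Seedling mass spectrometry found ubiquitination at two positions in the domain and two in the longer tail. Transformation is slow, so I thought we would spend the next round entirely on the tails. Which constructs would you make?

Mutate each of the two ubiquitinated lysines in the folded domain on its own, leaving the other nine untouched. Your ten-site construct has not eliminated them. A substitution that preserves a protein can lose that effect when many more are added to the same fold, so a round devoted to tails could miss the site entirely.

In the same round, make the two tail singles and one construct combining all four reported sites. Seedling ubiquitination is a better guide than conservation or surface exposure, even though your interest is pollen. Use an inducible system, because a stabilized variant may abort the gametophytes you need to examine. Skip extra lines of the ten-site mutant and any lysine-free design, since both retain the possible bias.

Once you have sequence-verified plants, compare fluorescence with the wild-type fusion before removal begins and in cells that normally keep the protein. Include your existing domain mutant. If it is already faint, its later absence tells you very little. Ordinary brightness would still leave masking possible.

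Next, count the fraction of pollen cells retaining signal at the same stage, separately for each independent line. Look for retention well above wild type across lines, and be wary of a few exceptional plants.

If the four-site construct persists, compare the most promising single with a construct carrying the other three changes. Retention with only the single pins the effect on that position. If no single works, try small combinations, as the lysines may be redundant.

Finally, confirm normal nuclear distribution and measure photobleaching recovery, since tighter chromatin binding could also prolong the signal. You would need biochemical evidence from pollen to name the residue as its ubiquitin acceptor.

Your site may yet prove to be in a tail. Support for masking is limited to one protein and its cause is unsettled, but including the two domain singles now could save you a whole transformation cycle.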